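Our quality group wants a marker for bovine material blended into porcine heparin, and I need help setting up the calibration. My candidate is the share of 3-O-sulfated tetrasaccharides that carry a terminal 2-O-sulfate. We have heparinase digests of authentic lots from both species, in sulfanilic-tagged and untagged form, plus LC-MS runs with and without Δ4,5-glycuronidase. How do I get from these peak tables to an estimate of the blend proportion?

Most people would start by summing the peaks that survive glycuronidase and calling that the 2-O-sulfated share. However, tetrasaccharides of this type with a free 2-OH often survive too, possibly more than half of them. That estimate rests on limited evidence, so check it against your own assignments. The enzyme also favors a 6-O-sulfated neighboring glucosamine, which is scarcer in bovine intestinal heparin, so the error may differ between your species. Establish the peak identities before calibrating.

1. Save the untagged digests. Dilute 100 µL of each tagged digest three- to fivefold into 5 mM sodium phosphate, pH 7.0. Add 20 milliunits of Δ4,5 2-O-sulfatase as the only enzyme, and allow 24 hours at room temperature. Carry along an untreated aliquot and preferably a known 2-O-sulfated tetrasaccharide.

2. Overlay the LC-MS runs, monitoring 265 nm. Score a positive when a parent falls and a product 79.96 Da lighter rises. After correcting for ion-pairing adducts, the m/z drop is 79.96 divided by the charge. Retention must change, or you may be seeing in-source loss. Unaffected peaks probably have a free 2-OH.

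3. Balance losses against gains, including gains in peaks already present. Fractions with different isomer ratios help you pair them. Incomplete conversion may mean that isomers coelute.

4. Obtain diode-array spectra of the untagged compounds and both kinds of reference under identical conditions. The terminal sulfate shortens the wavelength of the maximum near 232 nm by about 2 nm.

5. Accept identities supported by both tests, and flag the rest as tentative. Glycuronidase cleavage reinforces a free 2-OH, but is not required after desulfation. Neither test covers internal positions or saturated ends. Confirm your key markers by NMR or standards.

6. Divide the summed 265 nm areas of confirmed 2-O-sulfated peaks by the total for unsaturated 3-O-sulfated tetrasaccharides, using untreated runs and reporting the tentative share separately. If the species difference clearly exceeds lot variation, calibrate this ratio against known blends.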